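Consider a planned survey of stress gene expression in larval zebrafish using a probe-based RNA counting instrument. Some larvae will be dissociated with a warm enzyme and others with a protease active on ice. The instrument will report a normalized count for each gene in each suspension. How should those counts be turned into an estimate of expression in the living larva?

Averaging the counts would credit the living larva with any RNA induced during digestion. To see why, let N be native abundance, and let w and c be the net changes during preparation:

Warm = N + w

Cold = N + c

Their difference is w − c. Agreement therefore shows only that w equals c, leaving N unknown. Warm digestion induces stress genes. Larvae digested cold still transcribe heat shock genes, and my money is on the digestion driving that too. We cannot simply set c to zero.

The missing measurement is immediately homogenized larvae, H, which estimates N. With replicates, Warm − H and Cold − H estimate the two changes.

Uneven cell recovery can also shift abundance. To identify new transcription, label digests and intact larvae with 4-thiouridine for equal times, keeping unlabeled controls. Alkylate and sequence that RNA, mask variants, and suspect genes whose T-to-C rate exceeds the intact rate.

Use H as the native estimate, and accept suspension counts only where they agree with it.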